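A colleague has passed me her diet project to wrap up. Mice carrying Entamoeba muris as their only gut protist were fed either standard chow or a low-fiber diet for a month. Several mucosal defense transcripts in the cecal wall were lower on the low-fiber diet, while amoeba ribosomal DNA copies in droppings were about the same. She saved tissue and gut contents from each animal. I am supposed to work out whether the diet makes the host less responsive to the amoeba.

Most people would start by citing the droppings as evidence of equal colonization and crediting the diet with a host effect. But droppings tell me what leaves the animal, which need not match what lives in it. With Tritrichomonas, the cecal population can shrink while fecal copies stay level, and tuft cell transcripts follow the cecal number. I do not know that this amoeba behaves likewise, and even the Tritrichomonas evidence is thin, so I need to compare both sites myself.

I will take about 150 mg of each mouse's cecal contents, bead-beat it, heat it for five minutes at 95°C, beat it again and finish the DNA extraction. Then I will run the amoeba qPCR against purified amplicon standards, recording copies because genome content varies with life stage.

Next I will plot each transcript against cecal and fecal copies in turn, and fit it against cecal copies, diet and sex. If both diets sit on one line, fewer amoebae could explain the result. Only a gap at comparable cecal loads would make me pursue altered responsiveness.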